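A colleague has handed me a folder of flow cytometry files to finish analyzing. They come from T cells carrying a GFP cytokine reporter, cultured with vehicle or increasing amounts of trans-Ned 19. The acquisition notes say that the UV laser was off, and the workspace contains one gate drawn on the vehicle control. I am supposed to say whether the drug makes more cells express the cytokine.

Before trusting that gate, I need to know where a negative cell sits once it is loaded with drug. Trans-Ned 19 can register as GFP even without the UV laser. If it does here, negatives will spill over the line more at each dose, and consistent replicates will merely repeat the error. Small shifts matter: for a normal distribution, moving one standard deviation turns a 0.5% tail into roughly 6%.

So I will look for GFP-negative cells given every concentration, with the same activation, timing, washes and settings. I will draw a boundary at each control's 99.5th percentile and score only the matching reporter sample against it. For intensities, I will subtract that control's median in linear units.

The evidence for this stray signal is limited to one laboratory, so our instrument may behave differently. If the treated negatives stay put, I can keep the existing gate. If nobody ran them, I will call a modest increase unresolved and request a repeat. Anything that survives still needs an ELISA and a second antagonist.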